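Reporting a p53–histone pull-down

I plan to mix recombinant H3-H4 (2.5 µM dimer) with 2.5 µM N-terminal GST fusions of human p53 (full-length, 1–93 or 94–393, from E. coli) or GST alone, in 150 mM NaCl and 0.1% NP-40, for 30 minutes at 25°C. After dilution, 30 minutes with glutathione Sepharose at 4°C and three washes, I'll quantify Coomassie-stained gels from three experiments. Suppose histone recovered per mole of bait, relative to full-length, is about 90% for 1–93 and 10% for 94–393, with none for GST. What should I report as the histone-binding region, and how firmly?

I first wonder whether the tag or beads could be producing this pattern. GST alone recovers no histone, and the 94–393 fusion recovers little, so neither GST nor the resin is enough to explain binding. Could GST instead be hiding a site in 94–393? It sits next to the core domain in that construct, so some obstruction is possible. But 1–93 already recovers about 90% as much as full-length, where the core is well separated from the tag. A major hidden contribution would have to add almost nothing to full-length recovery, which makes it unlikely to change the assignment. Binding also takes place in solution before capture, and the positive fusions evidently tolerate both tag and beads.

Then I consider charge. The p53 N-terminus is acidic and histones are very basic, so the interaction probably has a large electrostatic component. That doesn't make the mapping wrong, since acidic disordered regions are a common means of binding histones, and this complex survives 150 mM salt, detergent and washing. It only limits claims about selectivity for H3-H4. Bridging by bacterial nucleic acid seems unlikely, because that should favour 94–393, which contains both DNA-binding regions, and that fragment binds least.

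I also keep in mind that recovery after washing reflects dissociation as well as initial binding, so 90% and 10% aren't relative affinities.

I would report that residues 1–93, comprising the transactivation and proline-rich regions, are the principal H3-H4-binding region of p53 in this assay. I would state firmly that this fragment is sufficient for near-full-length binding of purified proteins, and that removing it reduces recovery about tenfold. I would describe 94–393 as binding weakly, and leave affinity, finer contacts and binding to nucleosomes or in cells as untested.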